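A test that needs two things to happen will say no when only one does, even if that's the one you care about.

Take chytrid fungal spores in an inhibitor that binds metals. Adding zinc can save some of them without letting them grow. If you measure the area they cover, you'll see no benefit. You find the survivors only after several days in fresh medium.

Or take a protein summoned to mitochondria. You label each in a different colour and count shared pixels. But the protein may park next door, and your count misses it. Survival needed growth to be seen, and arrival needed overlap.

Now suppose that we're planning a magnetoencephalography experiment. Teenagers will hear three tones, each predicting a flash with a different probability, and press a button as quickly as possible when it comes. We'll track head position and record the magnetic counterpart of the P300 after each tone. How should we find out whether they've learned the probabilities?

Ask what else must happen before learning shows. Our teenagers might know the tone without bothering to get ready, like spores that are alive but idle, or protein that's near but offset. We would then underestimate what they know. In adult EEG, the cue enhancement probably reflects that readiness, though laboratories get mixed results. For magnetic recordings in teenagers, it's a suspicion to check.

So make two comparisons within each person. Hold speed constant, pairing high- and low-probability trials within 5, 10 and 15 milliseconds. Then hold the tone constant, comparing the fastest and slowest thirds of high-probability trials. If the signal follows cue use, it should fade in the first and return in the second. We have no fresh medium to bring unused knowledge into view, so in that case measure it by asking them to pick the predictive tone.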